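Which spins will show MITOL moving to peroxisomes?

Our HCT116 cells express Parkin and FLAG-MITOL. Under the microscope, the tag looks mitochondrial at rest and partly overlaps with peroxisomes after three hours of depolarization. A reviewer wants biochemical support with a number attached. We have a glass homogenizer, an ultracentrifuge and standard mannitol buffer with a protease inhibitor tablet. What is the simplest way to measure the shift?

Best answer: Most people would pellet the mitochondria and count whatever MITOL stays behind as relocated. Unfortunately, plenty can escape into the soluble fraction during the preparation itself, even from resting cells. Its four membrane-spanning segments are no guarantee.

Supplement your homogenization buffer with NMS-873, initially at 10 µM, and keep everything cold and brief. It inhibits p97/VCP, which may continue pulling MITOL out regardless of your tablet. Giving it to live cells would block the movement you want to measure.

Clear the nuclei, then take successive pellets at 3,000 × g and 100,000 × g. Run equal cell equivalents of input, both pellets and final supernatant for FLAG, TOM20, PMP70 and LDH. Report the second pellet divided by both pellets as the peroxisome-rich share, remembering that some peroxisomes sediment in the first. Report release separately, as supernatant divided by all three fractions, whose sum should equal the input.

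This procedure gives interpretable fractions, though how much is owed to the drug remains open. Include buffer with vehicle alone to find out, and present your images alongside the blots.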